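A spore microbiologist would naturally assume that ultraviolet absorbance in the liquid from boiled spores measures their dipicolinic acid. Yet mutants with almost none can read high, because unidentified material absorbs at the same wavelength. A buffer blank lacks that material, so a severe defect passes as normal.

I also read about imaging neural calcium through a mouse's cleared skull. Running can brighten the image even when the fluorescent protein cannot sense calcium, possibly because vessels constrict and less blood absorbs the light. In both cases, the specimen supplies a signal that gets credited to the target.

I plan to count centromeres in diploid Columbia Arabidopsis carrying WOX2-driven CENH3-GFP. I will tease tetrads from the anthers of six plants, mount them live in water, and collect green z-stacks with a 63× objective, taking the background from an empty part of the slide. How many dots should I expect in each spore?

My empty patch of slide is the buffer blank again, since it says nothing about what the cells emit. GFP is my target, and the spore's own fluorescence corresponds to the unidentified absorber or the changing blood.

The particulars have to be looked up. Meiocytes, tetrads and young microspores can carry one green autofluorescent dot without any transgene, and it lasts until the mid-uninucleate stage. WOX2 labelling starts later still. So I should expect about one dot instead of five, and it would not be a centromere.

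Unlike the brain imager, I can wait for my background to go. Labs' results are mixed, so I will first image bud series from reporter and nontransgenic plants at identical settings, looking for the stage with clear reporter dots and none in the control. Then I will count late uninucleate microspores, which are enlarged and vacuolate with one decondensed nucleus, through whole-nucleus stacks. In three replicates of at least 100, most should show five dots and a minority four.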